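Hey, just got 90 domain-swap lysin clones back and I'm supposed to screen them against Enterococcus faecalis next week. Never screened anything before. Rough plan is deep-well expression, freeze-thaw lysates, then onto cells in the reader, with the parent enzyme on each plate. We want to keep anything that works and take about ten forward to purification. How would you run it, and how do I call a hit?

Your plan is sound, but first rehearse it with parent and empty vector to check that freeze-thaw releases enough activity. Skip added lysozyme, which muddies the readout.

Grow 1 ml cultures, induce at an OD600 around 0.6 and express overnight at 18 to 20 °C. Freeze-thaw the pellets three times in 200 µl buffer with DNase, then spin. Split the clones across two plates, each with four parent, four empty-vector and four buffer wells, and keep glycerol stocks.

Wash log-phase E. faecalis into the parent's preferred buffer, aiming for a reader OD of 0.6 to 0.8. Add 180 µl to 20 µl lysate and read every minute for at least three hours at 37 °C, shaking briefly every five minutes. Weak or dilute lysins can sit flat for an hour before clearing, so a run timed to the parent could miss working clones. Shorten later runs if your slowest finish early. Run neat and tenfold diluted lysate, since strong clones saturate the assay, and repeat from fresh cultures another day.

Call a hit when the OD drop exceeds the empty-vector mean at the same time point by three standard deviations in both runs, and retest any that pass once. Rank hits by steepest slope relative to that plate's parent, noting any lag separately. Spotting lysates on agar containing autoclaved cells helps catch slow enzymes.

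Lysate activity reflects expression as much as potency, so run the top twenty's soluble fractions on a gel. Choose about seven of the fastest, plus three that are active despite faint bands or add different domains, and sequence them before purifying.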